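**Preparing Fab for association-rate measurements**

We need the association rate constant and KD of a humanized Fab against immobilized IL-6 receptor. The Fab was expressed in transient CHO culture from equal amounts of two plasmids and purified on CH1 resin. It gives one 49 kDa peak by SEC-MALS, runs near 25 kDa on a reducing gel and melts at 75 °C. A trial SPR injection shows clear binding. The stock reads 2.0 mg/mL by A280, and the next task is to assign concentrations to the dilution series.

The usual approach converts A280 directly into molar Fab, which assumes a chain pairing that none of these tests has established. Some humanized Fd chains (VH-CH1) escape retention by BiP and are secreted as disulfide-linked homodimers despite light-chain co-expression. These match Fab in capture, size, gel pattern and melting temperature, but are not expected to bind antigen. If half the stock were inactive dimer, the fitted association constant would be halved and KD doubled.

1. **Run non-reduced intact LC-MS before fitting anything.** Look for the calculated Fd–light, Fd–Fd and light–light masses, subtracting 2 Da per disulfide and allowing for modifications. This step matters most, because a mixture still binds antigen and still shows both chains after reduction. If only Fab appears, proceed with A280.
2. **If dimer is suspected, express Fd alone and purify it identically.** Abundant, clean dimer shows that the sequence is susceptible and supplies a reference standard. Its yield does not measure contamination in your stock.
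3. **Quantify the dimer.** Resolve the reduced chains and measure the molar Fd:light ratio, R, with calibration because the chains respond differently. If only Fab and Fd dimer are present, the dimer fraction is f = (R−1)/(R+1).
4. **Correct the concentration.** Multiply total molarity by 1−f. Inject the dimer standard to confirm that it is inactive, since evidence on this point covers few antibodies.
5. **Remake contaminated stock with more light-chain plasmid.** Try a fivefold excess to favor correct pairing. Light-chain affinity capture should also remove dimer, although this is untested and needs checking. If the sequence can be changed, interface mutations in heavy-chain CDR2 or CDR3 can reduce dimer, but you would then be measuring a variant.
6. **Repeat intact mass and binding after any change.** No remedy is guaranteed. Until pairing is measured, record the stock as consistent with Fab, Fd homodimer or a mixture, and treat the association constant and KD as provisional.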